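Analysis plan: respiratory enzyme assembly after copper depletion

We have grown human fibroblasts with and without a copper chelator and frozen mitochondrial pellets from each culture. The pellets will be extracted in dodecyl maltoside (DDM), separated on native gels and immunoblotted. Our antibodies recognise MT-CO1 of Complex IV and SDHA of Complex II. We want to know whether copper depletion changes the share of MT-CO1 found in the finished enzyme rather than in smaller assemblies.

The usual approach is blue-native PAGE, which has a known flaw in assembly work: Coomassie G-250 can split the F1 part of ATP synthase from Fo, creating a band that resembles an intermediate. When ATP synthase assembly is the outcome, high-resolution clear-native PAGE should be the primary method, since no detergent control that retains the dye can exclude this artefact.

Our antibodies, however, report only on Complexes IV and II. Detached F1 contributes to neither signal, and blue-native immunoblotting suits both complexes. We will therefore proceed as usual.

1. We will extract pellets on ice for 15 minutes in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0. After titrating from 1–2.5 g of DDM per gram of protein, we will use one ratio throughout.
2. We will clear extracts at 16,000 × g for 20 minutes, then add glycerol to about 5% and roughly 1 g of Coomassie G-250 per 8 g of detergent.
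3. Each lane of a 3–12% gradient gel with a 3% stack will receive 10 µg of protein. Treated and untreated samples will share a gel.
4. The cathode buffer will contain 50 mM Tricine, 15 mM bis-tris and 0.02% G-250, and the anode buffer 50 mM bis-tris-HCl, both near pH 7.0.
5. Gels will run at 4°C, at 100 V through the stack and then 200 V, limited to 15 mA. About a third of the way down, we will reduce the cathode dye tenfold to improve transfer.
6. We will transfer to PVDF, destain, and probe for MT-CO1, with SDHA detected separately as a loading reference.
7. Using unsaturated exposures, we will divide the MT-CO1 signal in mature Complex IV, including any larger forms, by the lane's total MT-CO1 signal.

We will compare this semi-quantitative fraction between conditions, treating independent cultures as replicates.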